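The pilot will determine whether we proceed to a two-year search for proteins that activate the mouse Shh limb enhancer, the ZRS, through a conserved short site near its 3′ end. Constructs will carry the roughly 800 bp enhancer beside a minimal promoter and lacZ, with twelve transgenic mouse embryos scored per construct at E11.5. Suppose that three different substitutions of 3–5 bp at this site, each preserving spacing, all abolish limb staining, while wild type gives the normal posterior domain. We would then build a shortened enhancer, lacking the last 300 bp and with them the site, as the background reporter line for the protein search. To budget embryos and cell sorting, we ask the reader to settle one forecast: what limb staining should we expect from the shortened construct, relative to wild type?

The obvious forecast is a blank limb, since changing a few bases abolishes staining and the deletion removes those same bases. Let us first see whether the substitutions could mislead us. One might accidentally create a repressor site, but three different ones are unlikely to. Spacing is preserved, and integration effects would hardly silence three sets of twelve embryos while sparing wild type. So we accept that the site is required in the 800 bp enhancer.

Does that requirement carry over as we remove more DNA? A tiny lesion takes away one input and leaves all its neighbours working. A larger one takes away more activating inputs, but also any restraint those neighbours impose. Cut far enough and we must lose everything, yet in between activity can return. If our site serves to relieve inhibition by the surrounding sequence, or to keep that region in a permissive state, damaging it could be worse than removing the whole region. The pilot cannot distinguish that role from an indispensable activator.

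We therefore need to consider what remains. The ZRS is modular, and its 5′ and central portion contains much of the established machinery for posterior limb expression, including ETS, HOX and HAND2 inputs. We retain about 500 bp covering much of that core. The 3′ portion is important for acting on Shh from nearly a megabase away, a job our reporter does not demand, because its promoter is next door. This favours the cut removing a dispensable module while leaving a working short-range enhancer. It could also weaken expression or release anterior staining, but nothing here specifically predicts a new domain.

My forecast is that the shortened construct will retain posterior limb staining, broadly like wild type and possibly weaker. I put this at about two chances in three, since it rests on the enhancer's organisation, and the site's role in countering its neighbours is only an inference. We should budget for lacZ-positive limb cells, and score twelve transient transgenic embryos with the shortened construct before establishing it as the background line.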